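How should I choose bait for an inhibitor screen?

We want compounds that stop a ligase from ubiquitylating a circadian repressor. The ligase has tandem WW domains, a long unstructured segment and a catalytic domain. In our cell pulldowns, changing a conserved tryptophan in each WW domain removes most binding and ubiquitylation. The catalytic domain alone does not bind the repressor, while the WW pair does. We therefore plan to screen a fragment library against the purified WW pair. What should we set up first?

Going straight to the screen could give you good binders to domains that the ligase can do without. Your mutant carries potentially misfolded domains that may hinder the remaining protein. Your catalytic construct lacks the unstructured segment as well as the WW pair. Binding by the isolated pair shows only that it is sufficient to bind.

First make a ligase missing just the two WW domains, cut at their predicted edges, with the unstructured segment intact. Express it at the wild-type level, alongside wild type, a catalytically dead mutant and empty vector. Test repressor binding, then separately pull down tagged ubiquitin and blot for the repressor.

If both activities persist, believe that result over the tryptophan mutant. Blocking the WW pockets alone is then a poor bet, so screen full-length ligase in an activity assay and map the other contact. Confirm near endogenous expression, since overexpression can hide a contribution.

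If activity disappears with several boundaries while self-ubiquitylation survives, the WW pair is reasonable bait. Validate its pockets with surface substitutions, then screen.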